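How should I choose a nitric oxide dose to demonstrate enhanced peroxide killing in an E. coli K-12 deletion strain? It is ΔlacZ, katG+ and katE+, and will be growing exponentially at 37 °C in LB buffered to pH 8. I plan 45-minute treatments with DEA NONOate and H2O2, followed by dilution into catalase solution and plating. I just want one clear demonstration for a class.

People often fret about peroxide continuing to kill on the plate, but your diluent will destroy it.

The question with any mutant is whether it has lost the target that made the standard dose effective. If so, a compound with competing actions may tip the other way. High NO works mainly by inhibiting catalase. Without that enzyme, its protective action, whose mechanism is unsettled, can cancel the remaining sensitization.

Your deletion removes only β-galactosidase. The katG and katE genes encode the two catalases, so the main target is intact, and high donor doses do sensitize such cells under your conditions.

Use the ordinary wild-type dose of 0.6 mM DEA NONOate, which inhibits catalase by about 95%, with the H2O2 concentration you would use for wild type. Have the class count untreated, donor-only, peroxide-only and combined samples.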